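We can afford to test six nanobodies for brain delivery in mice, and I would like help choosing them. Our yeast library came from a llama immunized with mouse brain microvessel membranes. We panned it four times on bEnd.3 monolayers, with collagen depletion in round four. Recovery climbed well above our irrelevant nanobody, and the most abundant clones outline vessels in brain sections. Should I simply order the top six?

Hold the order, because your leaders may bind extracellular matrix carried in the immunogen. Such clones also beat irrelevant controls, outline vessels, and can escape collagen depletion.

Decellularize bEnd.3 cultures without enzymes, confirm that matrix remains, and measure yeast recovered divided by yeast applied on matrix and on live cells. Unless matrix binding is at background, return to the unpanned library. In every round, adsorb it on this matrix first and transfer the unbound yeast to cells. Once cell recovery greatly exceeds matrix and control recoveries, choose six matrix-negative clones whose soluble proteins bind live cells and brain vessels.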